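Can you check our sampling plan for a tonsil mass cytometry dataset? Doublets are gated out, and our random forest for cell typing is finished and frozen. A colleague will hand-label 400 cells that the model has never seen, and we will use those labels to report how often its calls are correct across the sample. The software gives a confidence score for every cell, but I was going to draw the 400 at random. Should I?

Yes, draw them at random. Position in the confidence ranking matters when you are choosing cells to train on. There, with cleaned data and a few hundred labels, selecting at the 75th percentile of uncertainty does worse than random, while labeling the most uncertain cells after a marker-based start does better.

Your forest is frozen, so these 400 labels will train nothing. They form a test set, which has to represent the sample. Picking uncertain cells would make the model look worse than it is, and picking confident ones would flatter it.

1. List all the cleaned cells that were not used to build the model.
2. Draw 400 with equal probability, ignoring the scores, and record the random seed.
3. Have your colleague label them without seeing the predictions.
4. Divide the number of matching calls by the number of cells assessed, and give a binomial confidence interval.
5. Show the counts for each type as well, since rare types will contribute few cells.

Go ahead with the random draw you planned.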